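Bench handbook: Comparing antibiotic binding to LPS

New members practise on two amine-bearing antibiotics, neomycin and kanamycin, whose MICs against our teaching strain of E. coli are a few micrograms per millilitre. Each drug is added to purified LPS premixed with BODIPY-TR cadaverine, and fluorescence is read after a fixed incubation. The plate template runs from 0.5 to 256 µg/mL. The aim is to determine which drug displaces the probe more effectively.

1. Check for a greasy tail. Long-tailed monoamines can give falling signals from about twice their MIC, probably because they form micelles with LPS that quench the probe. These drugs are hydrophilic aminoglycosides, so that mechanism does not apply.
2. Use the whole template, because high doses help locate the plateau.
3. Subtract the LPS-plus-probe baseline and divide by the increase produced by excess colistin, so that both drugs share one scale.
4. Fit the complete curves as usual. Compare them in molar units, because the drugs differ in molecular weight.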